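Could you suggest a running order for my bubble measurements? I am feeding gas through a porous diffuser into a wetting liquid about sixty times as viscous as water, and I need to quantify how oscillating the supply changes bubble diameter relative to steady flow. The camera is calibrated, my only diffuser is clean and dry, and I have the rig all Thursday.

Ordinarily you would alternate modes to cancel drift, but that would understate the effect here. Oscillation can leave subsequent steady bubbles roughly 25–45% smaller, for half an hour or possibly until the diffuser dries, probably by drawing liquid into its pores.

Take all your steady recordings first, over long enough to reveal drift. Allow no pulses through beforehand, even for conditioning. Then oscillate at the same mean outlet flow and report 1 − (oscillatory mean diameter/original steady mean diameter). The evidence is limited, so check for carryover with separate steady recordings afterward.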